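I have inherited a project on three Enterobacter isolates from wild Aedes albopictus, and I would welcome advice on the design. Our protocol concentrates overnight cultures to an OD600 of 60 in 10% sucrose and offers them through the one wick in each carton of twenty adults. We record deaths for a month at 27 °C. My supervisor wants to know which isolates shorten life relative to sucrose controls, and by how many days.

Put a separate water wick in the cartons before you start. As written, your protocol compares infected mosquitoes lacking clean water with uninfected ones whose sugar provides it. A nearly harmless isolate could appear lethal. Even if the ranking holds, gaps between isolates could shrink by a week or so, because hosts of milder strains may gain most from water. That estimate has limited support from a different host and bacterium, so measure it in your colony as follows.

1. Equip cartons for all three isolates and the control with two cotton wicks, one for the assigned sucrose and one for sterile water. Separate them so that liquid cannot cross.
2. Never let the water run out, and swap it each day. Change all sugar wicks on a common timetable. Do not offer exposed adults uncontaminated sugar, which would let them skip the bacteria.
3. Divide each cohort so that all four treatments also have cartons lacking water. If space permits only one version, use two wicks.
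4. Verify infection in both versions using extra cartons. One to two days into feeding, culture about six guts from each group on selective agar. Four or more should yield growth in exposed groups, and no control gut should. Repeat the counts later to catch clearance.
5. Work out the days gained for each treatment as the watered median minus the unwatered median. Test whether water's effect depends on isolate through an interaction term in a survival model that allows for carton and cohort.

Show your supervisor the two sets of results without pooling them. If an isolate still shortens life with water present, thirst alone is a poor explanation. If water helps while bacterial loads hold steady, suspect water stress. If loads drop too, the adults may have swallowed fewer bacteria or cleared them.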